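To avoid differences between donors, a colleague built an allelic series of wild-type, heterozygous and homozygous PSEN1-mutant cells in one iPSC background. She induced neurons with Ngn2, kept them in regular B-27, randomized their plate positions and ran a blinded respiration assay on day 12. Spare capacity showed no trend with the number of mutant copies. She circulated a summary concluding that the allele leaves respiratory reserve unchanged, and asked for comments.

The genetic design is sound, but the conclusion is premature. Every genotype received a supplement containing catalase, superoxide dismutase, glutathione and vitamin E. If the allele makes neurons sensitive to oxidative stress, that shared protection could flatten the whole series.

She should repeat the experiment with 2% B-27 minus antioxidants as the primary medium supplement, starting on day 5 for all three genotypes. She should also add a day 20 measurement. Even after the switch, day 12 can be too soon unless miR-9/9* and miR-124 accompany Ngn2.

For each well, she should deduct the rate remaining after rotenone and antimycin A, then express FCCP-driven respiration as a multiple of baseline. Nuclear counts and maturation staining will help exclude dying or lagging cultures. If wild-type cells deteriorate, withdrawal should be shortened across the series.

A difference is not guaranteed, as the evidence is sparse and other laboratories have had varying results. Retaining a regular B-27 arm lets her check the explanation directly. Any deficit that emerges should be reported as vulnerability under reduced antioxidant support.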